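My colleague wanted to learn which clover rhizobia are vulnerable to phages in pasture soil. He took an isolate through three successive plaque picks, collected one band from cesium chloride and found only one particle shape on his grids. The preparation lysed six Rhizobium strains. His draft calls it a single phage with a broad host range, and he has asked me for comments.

Genetically different phages can share a shape, a density and even a plaque, so these observations leave the number of phages open. He should write that the stock lysed six strains and may contain several phages. Next he should deeply sequence its nuclease-treated particles, assemble all clean reads de novo and examine every viral contig. One genome explaining essentially all viral reads supports his single phage. If several emerge, he should screen fresh plaque lysates by PCR for each, resequence any carrying one marker, and report co-occurrence if the markers remain together.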